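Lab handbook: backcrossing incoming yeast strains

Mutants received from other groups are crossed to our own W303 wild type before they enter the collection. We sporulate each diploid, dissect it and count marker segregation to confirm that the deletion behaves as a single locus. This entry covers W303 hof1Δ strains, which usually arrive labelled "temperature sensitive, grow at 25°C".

1. Dissect onto fully supplemented synthetic glucose agar at 25°C. Most hof1Δ spores grow there, while YPD kills them even at this temperature.
2. Mate, patch and grow freezer cultures on synthetic medium too, because rich medium also damages established cells.
3. Compare mutant and wild-type colony numbers, including small colonies. They should be roughly equal, so a shortage suggests that mutants are dying.
4. For other poorly recovered mutants, try both media side by side before switching, because this advice rests on one gene in one background.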